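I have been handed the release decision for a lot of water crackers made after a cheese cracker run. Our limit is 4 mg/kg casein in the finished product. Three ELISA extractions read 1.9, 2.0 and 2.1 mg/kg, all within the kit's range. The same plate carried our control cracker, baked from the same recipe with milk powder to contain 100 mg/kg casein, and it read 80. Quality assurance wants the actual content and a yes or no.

Dividing by 0.80 gives 2.5, a pass. But my control contains 25 times the limit, and recovery from baked food can halve at trace levels. My tight triplicates would all share that bias. The lot fails if recovery is below 2.0/4, or 50%. That is plausible, so I am holding it.

I need crackers with milk added before baking, at 0, 2, 4, 8 and 20 mg/kg casein. A diluted premix will spread it evenly, and I will calculate each true level as casein added over baked mass. I will extract each several times beside the lot and divide mean reading by true level. Unless those recoveries are flat, I will interpolate between the references whose readings bracket mine: content = c1 + (y − y1)(c2 − c1)/(y2 − y1), with c for contents and y for readings.

I will sign only if the lot reads below a separately prepared 4 mg/kg cracker by more than the measurement uncertainty. The evidence for this decline is narrow and concerns egg, so these bakes must show whether casein follows.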